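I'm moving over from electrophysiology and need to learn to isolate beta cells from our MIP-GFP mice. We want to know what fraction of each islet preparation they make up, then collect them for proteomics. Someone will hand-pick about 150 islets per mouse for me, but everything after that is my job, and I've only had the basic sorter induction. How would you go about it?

I'd dissociate the islets and sort on GFP, which gives both the fraction and the cells. Book an operator for your first run.

- Wash in calcium-free PBS, digest in TrypLE for 5 to 10 minutes at 37°C with gentle pipetting, quench, filter (40 µm) and add DAPI.
- Use a 100 µm nozzle at about 20 psi. Set gates with wild-type islets, since beta cells autofluoresce.
- Record GFP-positive cells as a percentage of live singlets. MIP-GFP misses some beta cells, so insulin-stain a fixed aliquot for the true fraction, typically 60 to 80%.
- Collect into protein-free PBS in low-bind tubes, wash, pellet and snap-freeze.

Expect tens of thousands of cells per mouse, and agree the input with your proteomics facility beforehand. The transgene also expresses human growth hormone, so use MIP-GFP controls.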